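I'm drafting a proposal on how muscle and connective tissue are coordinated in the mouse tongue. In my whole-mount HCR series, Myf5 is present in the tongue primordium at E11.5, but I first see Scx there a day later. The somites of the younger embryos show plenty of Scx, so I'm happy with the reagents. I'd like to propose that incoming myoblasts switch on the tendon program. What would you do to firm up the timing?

First find out whether that day exists on fresh-frozen sections. Your model depends on an empty E11.5 tongue, and low facial Scx can escape detection in fixed whole embryos while the trunk stains well. Somites therefore offer no assurance, and neither would a stronger probe mix.

I would collect E10.5 through E12.5, confirm stages morphologically, and freeze the heads directly in OCT without fixation. Section right through the tongue region at 12–20 µm. Only then fix, using cold 4% paraformaldehyde for around 15 minutes, followed by an ethanol series and PBS. Hybridize Myf5 and Scx together, reserving your least autofluorescent channel for Scx.

For each gene, find the youngest stage at which adjoining sections from several embryos exceed no-probe controls under identical imaging. Extend the series if E10.5 is already positive. A tie means the timing cannot tell you which comes first. Also check position and another marker before calling Scx-positive cells tendon precursors.

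The size of this effect is not established for tongue, so your lag may hold, but the sections should decide.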